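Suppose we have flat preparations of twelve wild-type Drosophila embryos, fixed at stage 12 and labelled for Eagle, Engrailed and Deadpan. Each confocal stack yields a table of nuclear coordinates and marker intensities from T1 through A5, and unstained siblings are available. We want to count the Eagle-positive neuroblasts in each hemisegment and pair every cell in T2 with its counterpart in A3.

Start with what produces the signal. An abdominal hemisegment contributes NB2-4, NB3-3, NB7-3 and the glioblast NB6-4, giving four Eagle-positive precursors. A thoracic hemisegment also forms a cell provisionally called NB3-4, giving five. Both sides of T1 to T3 should therefore supply 5 × 2 × 3 = 30.

Pairing by coordinates assumes that homologues occupy the same place. However, NB3-4 takes row three, column three, and thoracic NB3-3 lies one place laterally. The nearest match to abdominal NB3-3 is thus the wrong cell.

Engrailed cannot repair this. It removes NB6-4 and NB7-3, leaving three thoracic candidates for two abdominal partners, all expressing Eagle and Deadpan.

We need a marker that differs among them, so we stain the siblings with Msh included. NB2-4 and NB3-4 express it, while NB3-3 does not. It follows that the Msh-negative cells pair as NB3-3, the anterolateral Msh-positive cells pair as NB2-4, and the medial Msh-positive thoracic cell has no partner.

The five-cell premise rests on limited evidence, so hand-score how often all five are visible.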